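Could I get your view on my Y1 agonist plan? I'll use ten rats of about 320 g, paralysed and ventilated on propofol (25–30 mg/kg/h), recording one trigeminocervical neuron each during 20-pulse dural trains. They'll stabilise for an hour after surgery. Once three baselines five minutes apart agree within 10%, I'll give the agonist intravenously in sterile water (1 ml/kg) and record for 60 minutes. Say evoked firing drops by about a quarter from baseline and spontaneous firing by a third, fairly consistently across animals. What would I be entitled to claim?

Because each neuron is compared only with its own baseline, the injection and the passage of time both accompany the drug. The water is easy to size up. You are adding 0.32 ml to roughly 20 ml of blood, a dilution of under 2%, which falls to about 0.15% across body water. Given slowly, that will not plausibly suppress firing by a quarter.

Drift deserves more thought, since your baselines span only ten minutes, and a decline of 4% per ten minutes would pass your criterion yet approach 25% in an hour. However, it would have to run the same way in most of ten rats. After surgery and another hour of constant infusion, brain propofol should be changing only slowly, and brief trains five minutes apart leave ample recovery time. With stable temperature, ventilation, blood pressure and spike shape, I would expect drift of roughly 10% or less, in either direction. A fall that develops soon after injection and then levels off or recovers would weigh further against it, whereas a continuation of the baseline slope would not.

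You could reasonably report that systemic agonist was followed by roughly 25% less evoked and 33% less spontaneous firing, most likely through drug-induced inhibition. State that these are changes from baseline, since a time-matched water group would be needed to measure the effect net of drift. Showing Y1 dependence would require antagonist blockade, and intravenous dosing does not establish that the drug acts on the recorded neurons themselves.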